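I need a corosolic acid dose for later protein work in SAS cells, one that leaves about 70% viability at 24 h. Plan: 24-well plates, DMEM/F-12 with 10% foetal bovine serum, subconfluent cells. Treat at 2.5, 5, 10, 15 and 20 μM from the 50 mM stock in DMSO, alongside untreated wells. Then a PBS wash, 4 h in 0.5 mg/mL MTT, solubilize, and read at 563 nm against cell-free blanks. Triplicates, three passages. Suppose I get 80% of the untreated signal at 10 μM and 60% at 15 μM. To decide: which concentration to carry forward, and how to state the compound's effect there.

Let's imagine that we carry a dose forward and later find we misdescribed its effect, despite tidy triplicates and blanks. What could we have missed? Our reference wells contain no DMSO, so any solvent effect gets credited to the compound. From a 50 mM stock, though, 10 μM brings 0.02% DMSO, 15 μM brings 0.03%, and even 20 μM brings only 0.04%. Losing 20 to 40% of the signal in a day would generally take something around 1% or more. We are roughly thirtyfold below that, so the solvent is not a credible explanation.

Next we ask what MTT measures. It reports the total reducing activity left in the well, so fewer cells, slower growth and weaker metabolism all look alike. A triterpene can affect mitochondria, and our wash will remove loosely attached, dying cells. This matters if we claim that 30% of the cells were killed, but much less for choosing a moderately inhibitory dose. Direct reduction of MTT by the compound is unlikely, since it is a poor reductant and we wash it away first.

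Now we interpolate. Our target lies halfway between 80% at 10 μM and 60% at 15 μM, giving 12.5 μM on a linear scale or about 12.2 μM on a logarithmic one. That difference is smaller than ordinary assay variation, and the bracket is narrow enough that curvature matters little.

So we carry forward 12.5 μM for 24 h, keeping the same 10% serum and similar cell density and medium depth in the larger dishes. We state that it is estimated, by interpolation, to reduce SAS viability measured by MTT to about 70% of untreated cells. The dose contains 0.025% DMSO, which we can match in the protein controls, and the present result stands as an effect of corosolic acid.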